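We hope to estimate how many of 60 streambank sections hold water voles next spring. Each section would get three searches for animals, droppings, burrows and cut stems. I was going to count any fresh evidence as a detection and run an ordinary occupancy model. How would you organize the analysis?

In American pikas, allowing sign-specific false detections lowers estimated initial occupancy by about a quarter, so grade your observations as ambiguous or unambiguous. Count sections with only ambiguous evidence, zero those records and refit. If your conclusions hold, keep the ordinary model.

If they change, put cameras on a sample of those sections that same spring, including confirmed sections to show that cameras find residents. If many ambiguous sections prove empty, try modeling false positives. If most are in use, try modeling uneven detection.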